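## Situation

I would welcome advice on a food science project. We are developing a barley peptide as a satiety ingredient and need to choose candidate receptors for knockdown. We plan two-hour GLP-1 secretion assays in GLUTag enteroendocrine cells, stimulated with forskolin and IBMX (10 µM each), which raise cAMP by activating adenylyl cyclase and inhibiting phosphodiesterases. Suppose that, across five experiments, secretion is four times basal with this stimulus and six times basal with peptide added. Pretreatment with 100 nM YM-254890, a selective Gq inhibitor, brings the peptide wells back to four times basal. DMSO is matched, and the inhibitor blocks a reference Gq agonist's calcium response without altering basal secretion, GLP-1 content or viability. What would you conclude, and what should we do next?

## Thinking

The return from six to four times basal looks like removal of exactly the peptide's contribution, which would point toward Gq-coupled receptors. That reading requires forskolin and IBMX alone to still give four times basal when the inhibitor is present, and you have not described that measurement.

Toxicity, depleted stores, solvent effects and an inactive inhibitor are all answered by your controls. Unchanged basal secretion seems reassuring too, but it only shows that resting cells do not need Gq.

Strongly stimulated cells might. From general knowledge, L cells release ATP alongside GLP-1 and carry several Gq-coupled receptors, including ones for fatty acids. Over two hours in a static well, released nucleotides or lipids could feed back on the cells. Even weak, constant Gq activity could matter once cAMP has primed the granules, because calcium and cAMP signals reinforce each other.

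Suppose the inhibitor therefore lowers the forskolin and IBMX response from four to about 2.7 times basal. A peptide acting entirely outside Gq, and still multiplying secretion by 1.5, would bring that to four. You would see precisely your result in all five experiments, and then knock down the wrong receptor family.

Landing exactly on four does somewhat favour the simple explanation, since the alternative needs a coincidence. However, ordinary secretion assay scatter makes that coincidence fairly undemanding, and I consider a Gq contribution to the background stimulus a substantial risk. For now, I am confident only that part of the combined response needs Gq.

Before choosing receptors, run forskolin and IBMX with and without peptide, each with and without YM-254890, on the same plates. Compare the peptide's effect against its own matching background, as both an increment and a ratio. If the inhibitor leaves the background at four and eliminates the peptide effect, proceed to Gq-coupled candidates expressed in your cells. If the background falls and the peptide still boosts it by about half, do not build the knockdown list around Gq.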